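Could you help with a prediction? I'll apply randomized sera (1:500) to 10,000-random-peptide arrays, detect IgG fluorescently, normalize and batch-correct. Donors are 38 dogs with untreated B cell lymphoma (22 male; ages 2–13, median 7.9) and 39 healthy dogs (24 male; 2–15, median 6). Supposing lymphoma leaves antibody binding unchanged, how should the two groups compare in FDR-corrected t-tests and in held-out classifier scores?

Imagine that this experiment produced a convincing lymphoma signature despite clean technical controls. Working backwards, randomization makes processing order an unlikely source, which points to something the dogs brought with them. Age and sex are candidates, since normalization and held-out testing would both preserve a real demographic difference.

Sex is almost balanced, at 58% versus 62% male, so even a strong sex effect would contribute very little. The median ages differ by 1.9 years, roughly half a standard deviation given these broad, overlapping ranges. A peptide correlating with age at 0.3 would then differ between groups by only about 0.15 to 0.2 standard deviations. An isolated hit among 10,000 tests needs roughly 1.1 at this sample size. Even a perfect readout of age would give an area under the ROC curve of only about 0.65, and antibody binding is likely to be a much poorer clock.

The other invisible step would be choosing peptides from all dogs before splitting them, which can make noise look highly predictive. Nothing described implies this, and it cannot arise when selection and tuning use only the training animals.

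The groups should therefore be essentially indistinguishable. Around 500 peptides may reach an uncorrected p below 0.05, but most likely none will survive FDR correction. Held-out scores should overlap broadly, with accuracy near 50% and an area under the curve near 0.5, give or take sampling noise. The age imbalance is too small to be likely to create a convincing signature.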